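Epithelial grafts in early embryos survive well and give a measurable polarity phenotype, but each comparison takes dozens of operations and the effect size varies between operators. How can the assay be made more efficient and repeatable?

Start by standardising graft geometry and scoring, because with good survival, operator differences most likely come from graft size, position, orientation and integration. Use a fixed punch or template, a narrow stage window and one anatomical landmark, and preserve the donor's axis, since rotation alone can alter polarity. Photograph every graft after healing and apply preset exclusion rules.

In some embryos, a poorly integrated graft can itself reorient host cells, probably through strain or altered adhesion. Before scoring polarity, check uncompressed stacks for protrusions, rosettes or a ring of elongated cells. Count these grafts per operator and treatment, analyse them separately, and see whether the operator difference shrinks without them.

To locate the variation, have two operators graft embryos from one clutch, then score each other's coded images. Differences that follow the scorer call for automated angle measurement. Those that follow the surgeon call for comparing photographs and practising side by side.

Have each operator do both control and experimental grafts in every session, blind to donor identity and in random order. Analyse the difference within sessions, allowing the effect to vary by operator. The embryo is the replicate, so extra cells soon stop helping, but scoring by distance and side of the boundary keeps a local effect from being diluted. Distant host tissue supplies an internal baseline if it matches ungrafted embryos, since reorientation can spread far. Use the pilot variance to set your sample size.

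For speed, cut several grafts per donor, hold hosts in moulded wells and stagger development by temperature if the species allows. If numbers remain prohibitive, screen with mosaics made by targeted injection or electroporation, and reserve grafts for confirming hits or questions needing a sharp boundary.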